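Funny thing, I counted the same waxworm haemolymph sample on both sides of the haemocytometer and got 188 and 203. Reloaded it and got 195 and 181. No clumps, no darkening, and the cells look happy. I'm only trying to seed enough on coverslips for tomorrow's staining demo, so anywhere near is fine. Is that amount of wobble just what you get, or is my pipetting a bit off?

That wobble is just what you get, and nothing there suggests a pipetting problem. When you count about 190 cells, chance alone gives a standard deviation of roughly 14 (the square root of the count). All four of yours are within about 11 of their mean, so call it 192 and go ahead.

If that is the total over four large squares, you have about 480,000 cells per mL, or 1.9 million if it is per large square, multiplied by any dilution you made for counting. Around 50,000 cells on a 13 mm coverslip is plenty for a demo. Give them 30 to 60 minutes in a humid box to attach and spread before rinsing gently and fixing.

Seed them soon, with a gentle mix between coverslips, as waxworm haemocytes settle quickly and stick to the tube. I'd fix them today and keep them in PBS in the fridge if your stain allows, with a couple of spares for tomorrow.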